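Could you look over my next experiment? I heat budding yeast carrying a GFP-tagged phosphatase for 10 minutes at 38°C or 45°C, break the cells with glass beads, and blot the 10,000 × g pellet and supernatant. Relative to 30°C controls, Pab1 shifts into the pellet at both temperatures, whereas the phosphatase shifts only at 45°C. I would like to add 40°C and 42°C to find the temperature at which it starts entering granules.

Add a crosslinked arm before adding temperatures. Associations formed in mild heat can fall apart during lysis, so your series might find the temperature at which the phosphatase becomes firmly attached, well above that at which it arrives. Pab1 can pellet while other components wash away.

1. As heating ends, split every culture, including the 30°C control, and fix a little for counting foci.
2. Harvest one half immediately. Give the other 1% formaldehyde for 1 hour in ice water, quench with 0.1 M glycine, and wash.
3. Lyse both cold, clear at 2,000 × g, and pellet at 10,000 × g, spinning for 10 minutes each time.
4. Reverse crosslinks in sample buffer for 20 minutes at 95°C, then blot.
5. Divide each pellet-to-supernatant ratio by that of the identically processed 30°C sample.

Foci at 38°C with enrichment only after fixation suggest that the phosphatase is already recruited, but loosely held. Pyk1 should remain soluble. If it pellets, fix less and look for unbroken cells. These conditions have had little testing, so check the blots against your images.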